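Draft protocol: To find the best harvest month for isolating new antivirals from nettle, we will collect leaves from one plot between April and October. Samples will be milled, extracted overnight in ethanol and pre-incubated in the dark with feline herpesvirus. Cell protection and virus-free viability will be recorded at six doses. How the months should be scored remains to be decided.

Comments: This compares mixtures whose background composition changes along with the variable of interest. A minor but powerful background component can then draw the whole trend.

Chlorophyll breakdown varies as leaves age, and one product, pheophorbide A, inhibits enveloped viruses. Scoring raw protection could select the month richest in this known pigment and miss the peak of anything new.

Trace amounts can produce a leaf extract's full effect, even when incubated in darkness. Findings elsewhere are mixed, so test this as part of the scoring:

1. Determine each month's pheophorbide A mass fraction by HPLC at 650 nm against an authentic standard.
2. Fit a dose-response curve to the pure pigment, using three independent runs with the same virus, cells and lighting.
3. Multiply each extract dose by its mass fraction and look up the expected protection. Dilute further if this approaches 100%.
4. Subtract expected from observed protection at non-toxic doses. Start with ten percentage points as noise, and refine that from controls.
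5. Among months exceeding 80% protection, choose the largest excess that clears both assay noise and prediction error.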